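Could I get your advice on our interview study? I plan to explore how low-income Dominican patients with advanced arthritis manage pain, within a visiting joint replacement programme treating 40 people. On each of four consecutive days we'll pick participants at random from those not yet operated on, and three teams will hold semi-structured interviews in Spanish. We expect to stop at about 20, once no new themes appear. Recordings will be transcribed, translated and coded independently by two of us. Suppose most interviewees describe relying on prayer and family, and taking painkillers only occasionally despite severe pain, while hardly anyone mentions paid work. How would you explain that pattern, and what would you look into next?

Patients who take few painkillers despite severe pain are usually either unable to get them or choosing to hold back, and your interviews are well suited to telling which. Before interpreting that, I would consider two ways the design could shape what you hear.

One is that 20 people drawn from those still awaiting surgery might differ from the full 40 in age or sex. Patients scheduled late have more chances of selection, and a sample of mostly older women could say little about employment. However, you are choosing at random and hearing from half the programme. The operating order would have to be strongly tied to both demographics and coping to create themes this widespread, which seems unlikely. Comparing your interviewees with the programme list will settle whether there is any imbalance.

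The other is the setting. People awaiting donated surgery may play down complaints, or may have been told to stop anti-inflammatories beforehand. That could colour some accounts, but it is unlikely to explain descriptions of years of sparing use. Ask about an ordinary month at home.

I would take the pattern as a credible account of how these patients cope. Prayer gives meaning and endurance, family supplies practical help, and tablets are probably saved for the worst days because of cost, limited access, or worries about side effects and dependence. Paid work probably features little because many are older, have already stopped working, or see their main role as running a household, although silence alone does not show that work is unimportant. Next, I would ask what prompts a dose, whether they would take more if it were free, and whether prayer replaces medicine or accompanies it. I would also ask directly about past jobs, informal earnings and housework, and interview some relatives about the care they provide.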